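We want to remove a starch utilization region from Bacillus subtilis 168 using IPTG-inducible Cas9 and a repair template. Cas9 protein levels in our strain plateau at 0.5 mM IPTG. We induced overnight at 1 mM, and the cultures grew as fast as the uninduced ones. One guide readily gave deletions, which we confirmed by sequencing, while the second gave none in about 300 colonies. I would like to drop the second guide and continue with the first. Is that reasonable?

Growth under induction measures tolerance of continuous Cas9 expression, and cells can survive much more for one generation. When toxicity forces a low dose, a failed guide therefore deserves a brief, strong pulse before rejection. Your cultures, however, grew normally at an IPTG concentration beyond the expression plateau. Toxicity never restricted your dose, and more inducer would supply no more Cas9. Go ahead and drop the second guide, whose deletion frequency is probably below about 1%. Streak out your confirmed mutants and keep using the first guide with your present protocol.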